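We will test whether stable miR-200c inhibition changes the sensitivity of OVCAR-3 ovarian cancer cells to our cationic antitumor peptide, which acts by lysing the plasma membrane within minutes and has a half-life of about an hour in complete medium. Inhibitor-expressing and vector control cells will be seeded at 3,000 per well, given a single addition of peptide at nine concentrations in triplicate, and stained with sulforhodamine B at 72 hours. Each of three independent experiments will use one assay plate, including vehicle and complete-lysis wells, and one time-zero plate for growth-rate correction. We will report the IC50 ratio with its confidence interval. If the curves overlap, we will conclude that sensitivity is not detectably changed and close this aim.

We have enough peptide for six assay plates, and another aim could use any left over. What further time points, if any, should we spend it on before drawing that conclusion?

The peptide kills within minutes and is read three days later, so the question is whether regrowth could erase a real difference in killing. With a half-life of an hour, less than 2% remains after six hours. The experiment is therefore a brief pulse followed by growth of the survivors. As long as treated and vehicle wells grow at similar rates, a well that lost half its cells will still hold about half as many at 72 hours.

That would fail if the vehicle wells became confluent and let the treated wells catch up. OVCAR-3 cells double roughly every one and a half to two days, so 3,000 cells should become about 8,000 to 12,000. A standard 96-well plate has room for a few tens of thousands per well, making a plateau unlikely, and those numbers should be readable with sulforhodamine B.

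Inhibiting miR-200c could change proliferation, but each line is compared with its own vehicle wells, and the time-zero plates will show any growth difference and allow for it. Protein left by lysed cells could add background, but the complete-lysis wells define that floor. Such debris would probably be more troublesome in an early stain, before dead cells have detached.

An early reading could reveal faster lysis or transient membrane damage in one line, but neither is the stated endpoint. For a real difference in killing to vanish by 72 hours, the more sensitive line's survivors would have to recover just enough faster to cancel it across the informative concentrations. That is possible, but nothing here suggests it. Meanwhile, one extra time point across three experiments would consume all three spare plates, most likely to measure the same surviving fraction again.

I recommend no further time points, and I am fairly confident that they would not change the conclusion. Run the three plates as designed. If the curves overlap, report the IC50 ratio and its interval as planned, close the aim, and give the remaining peptide to the other one.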